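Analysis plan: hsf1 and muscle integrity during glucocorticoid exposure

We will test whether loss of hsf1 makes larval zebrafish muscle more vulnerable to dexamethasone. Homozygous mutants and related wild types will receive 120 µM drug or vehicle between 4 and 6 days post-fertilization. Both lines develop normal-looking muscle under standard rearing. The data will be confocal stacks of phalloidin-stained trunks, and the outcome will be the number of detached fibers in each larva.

Larvae will spend 1 hour at 39 °C, awake and swimming freely, between the end of treatment and fixation. Without this step, both genotypes could score near zero despite active atrophy, probably because inactive larvae put little strain on weakened fibers.

1. We will calibrate first, since the evidence for these settings is limited. The target is mild damage in treated wild types and nearly intact vehicle controls. Deaths or severe damage throughout will prompt a shorter exposure. If nothing detaches, we will verify fbxo32 and trim63a induction in unheated siblings before intensifying it.

2. Genotype, drug, and heat will be crossed to give eight groups, each with at least 20 larvae across three independent experiments. Unheated groups will remain at 28.5 °C. No larvae will be warmed before dosing, because that can protect fibers.

3. During heating, we will measure the temperature of the medium, match volumes and timing, and check that the genotypes are similarly active. A sluggish mutant could otherwise seem resistant.

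4. Afterward, we will record deaths, anesthetize in 0.2 mg/mL tricaine, and promptly fix in 4% paraformaldehyde at 4 °C for at least 18 hours.

5. Following phalloidin staining, a blinded scorer will count fibers that have recoiled from somite boundaries, leaving curled stumps and gaps.

6. Larvae will be classed as having 0, 1–6, or 7 or more detachments. The primary comparison will be between heated, drug-treated mutants and wild types, using a chi-square test or, for sparse counts, an exact test. Damage in heated mutants given vehicle will indicate drug-independent fragility.

We will report the outcome as susceptibility to detachment under heat challenge. Because heat also stresses proteins directly, we will not attribute a difference to swimming strain alone.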